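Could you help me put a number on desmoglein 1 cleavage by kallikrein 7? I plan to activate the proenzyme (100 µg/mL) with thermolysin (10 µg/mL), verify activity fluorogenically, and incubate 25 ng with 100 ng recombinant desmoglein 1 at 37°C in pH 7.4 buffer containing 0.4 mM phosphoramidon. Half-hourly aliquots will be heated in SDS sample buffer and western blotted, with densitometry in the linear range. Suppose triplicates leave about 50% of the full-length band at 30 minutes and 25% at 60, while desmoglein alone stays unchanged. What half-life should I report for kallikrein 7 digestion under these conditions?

Kallikrein 7 is made as an inactive proenzyme, and thermolysin activates it by removing a short propeptide. The two enzymes use different chemistry. Thermolysin is a zinc metalloprotease that phosphoramidon inhibits tightly, whereas kallikrein 7 is a serine protease and keeps working in its presence.

At your 10:1 ratio, 25 ng of kallikrein brings along 2.5 ng of thermolysin. Uninhibited, that could well cut desmoglein, and the desmoglein-only control would not reveal it, so it is worth working out how much activity survives. The inhibition constant of phosphoramidon near neutral pH is roughly tens of nanomolar, which puts 0.4 mM about ten thousand times above it. The inhibitor is also in vast excess over the thermolysin, and 100 ng of substrate is far too little to compete. That leaves roughly 0.01% of the thermolysin free, equivalent to less than a picogram. Even an efficient protease at that level could not remove half your desmoglein in 30 minutes, so the cleavage can be assigned to kallikrein 7.

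With substrate this dilute, and enzyme activity steady, the full-length band should decay approximately exponentially. Your figures fit that, falling from 100% to 50% in the first half hour and from 50% to 25% in the second. The equal fractional losses indicate that the enzyme is not fading appreciably, and the unchanged control excludes spontaneous breakdown.

Report a half-life of about 30 minutes for full-length desmoglein 1, corresponding to an apparent first-order rate constant of about 0.023 per minute. Fit the logarithm of band intensity against time for each replicate, and give the mean and standard deviation of the three half-lives. Since the value depends on enzyme concentration, state the reaction volume along with the 25 ng of enzyme, 100 ng of substrate, pH 7.4 and 37°C.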